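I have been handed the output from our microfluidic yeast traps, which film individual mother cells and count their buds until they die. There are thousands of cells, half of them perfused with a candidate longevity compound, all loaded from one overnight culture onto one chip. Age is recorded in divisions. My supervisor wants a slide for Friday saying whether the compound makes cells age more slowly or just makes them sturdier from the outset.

A survival gain can divide quite differently between Gompertz baseline and slope from one cohort to another. That should hold for divisions too, since a few extra early losses raise the fitted baseline and flatten the slope. My thousands of cells are one cohort, so tight intervals say nothing about the next loading. Friday's slide gets survival curves and a hazard ratio. Then I'll run fresh cultures on separate days, fit each run alone, and compare both parameter effects. I'll choose a label only if their directions and sizes repeat.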